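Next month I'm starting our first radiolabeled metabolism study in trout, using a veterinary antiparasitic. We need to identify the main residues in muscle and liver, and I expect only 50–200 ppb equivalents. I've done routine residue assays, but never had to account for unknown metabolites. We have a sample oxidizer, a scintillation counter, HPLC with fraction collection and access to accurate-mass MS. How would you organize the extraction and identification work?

I would quantify by radioactivity, keep a balance at every step, and identify metabolites in richer samples before matching them to tissue peaks.

Check specific activity before dosing. With carbon-14 at 20 µCi/mg, 50 ppb gives about 2,200 dpm/g, enough for fraction counting, but 10 g contains only 50 ng of a 10% metabolite. Collect bile and, if possible, include a few higher-dose fish for identification.

- Homogenize muscle with skin in natural proportions, and liver separately, in dry ice. Combust triplicate 200 to 300 mg portions to establish total residue. Livers will probably need pooling.
- Rehearse with control tissue spiked with labeled parent to reveal losses and artifacts, remembering that this won't demonstrate extraction of incurred residues.
- Extract 20 to 50 g of muscle or 5 to 10 g of liver twice with three volumes of acetonitrile, then with 1:1 acetonitrile and water. Count each extract and combust the solids, aiming for at least 90% accountability.
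- Defat with hexane, but count it, because lipophilic antiparasitics can follow the fat. If yours does, freeze out the lipid or use gel permeation. Clean up by polymeric SPE and concentrate below 35 °C, stopping short of dryness.
- Inject about 5,000 dpm on a long C18 gradient, collect 15 to 30 second fractions, and count for at least 10 minutes each. Check column recovery too.
- Run accurate-mass MS/MS with the same chromatography, searching at the radioactive peaks against control tissue. Test suspected conjugates with glucuronidase and sulfatase, and confirm major components against standards in two different separations.

Under VICH GL46, major metabolites are those reaching 10% of total residue or 100 ppb, so the percentage will usually drive your work. If more than about 10% remains unextracted, try protease, then mild acid and base, before calling it bound.

Profile one sample soon after collection and repeat it at the end, so you have evidence of storage stability. A metabolite that breaks down during workup is counted as its product without lowering recovery, so if an expected one is missing, check a quick, cold, unevaporated extract of your richest tissue by LC-MS.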